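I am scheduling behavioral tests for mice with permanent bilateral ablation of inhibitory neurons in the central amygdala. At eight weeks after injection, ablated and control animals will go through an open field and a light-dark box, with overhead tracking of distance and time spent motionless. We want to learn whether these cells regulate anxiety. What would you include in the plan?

Include EEG, synchronized with video, during the tests themselves. By eight weeks this ablation can leave mice epileptic, and entering a new apparatus may trigger a seizure. Tracking would score both the arrest and the sluggish aftermath as anxiety.

Implant both groups, take several days of home-cage baseline, and keep recording through every transfer and session. Check motionless periods for spikes or large discharges followed by flattening. Analyze behavior with and without each episode, through to EEG recovery. How much seizures distort these scores is unknown, so your recordings must decide.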